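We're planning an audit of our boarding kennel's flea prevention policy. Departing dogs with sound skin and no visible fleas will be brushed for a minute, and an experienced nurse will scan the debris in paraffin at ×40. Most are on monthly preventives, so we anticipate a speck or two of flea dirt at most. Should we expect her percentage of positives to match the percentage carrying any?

I'd expect it to be lower. Nearly all your positives will sit at the edge of detection, and that is where methods that agree on rich samples can part company. A likely reason is that a lone fragment gives the eye little to catch, while the same fragment dissolved can colour a much larger patch. Your nurse will be hunting for intact fragments among dander, so the policy could look more successful than it is.

With dog brushings divided between a slide and wet paper, the slide can miss approaching half of the positives found by the two together. That estimate has a narrow basis and no reference standard, so don't use it as a correction factor.

Build paper into the audit, since it finds light contamination more often. Take out the hair, keep out bloody crusts and split each sample dry. Sprinkle half on white blotting paper, add three drops of water and allow ten minutes' drying. Then tap the back and inspect it for reddish halos. Have the nurse scan the other half as planned, and count the dog as positive if either method shows anything characteristic. Where only the paper does, check the skin for another source of blood.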